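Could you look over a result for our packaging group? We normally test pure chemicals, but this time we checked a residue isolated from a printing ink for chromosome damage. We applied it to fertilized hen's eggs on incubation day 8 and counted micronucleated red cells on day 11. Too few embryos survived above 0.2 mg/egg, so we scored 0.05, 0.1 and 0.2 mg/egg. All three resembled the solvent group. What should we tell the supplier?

Tell them the result is provisional. When toxicity caps the dose below 1 mg/egg, day-8 embryos may die at doses too low to induce micronuclei. A day later they can tolerate roughly two to ten times more, which can reveal a missed genotoxin.

Repeat range-finding with a single day-9 application, going beyond 2 mg/egg if solubility allows. Then test at least three doses up to the new limit, with solvent and positive controls, still sampling on day 11. Evidence for this schedule is limited, so let your range-finder show how much tolerance you gain.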